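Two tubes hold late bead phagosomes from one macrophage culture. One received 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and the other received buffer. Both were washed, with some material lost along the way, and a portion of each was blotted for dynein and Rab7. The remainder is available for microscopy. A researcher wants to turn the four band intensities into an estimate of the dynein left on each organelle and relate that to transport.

Within the linear range, a band's intensity is proportional to the number of phagosomes loaded, N, times the protein on each. Let d and r be the fractions of dynein and Rab7 retained, and let n = N(treated)/N(control).

The treated dynein band, relative to control, is then n × d, and the Rab7 band is n × r. Dividing gives:

Normalized signal = d/r.

This equals d only when r = 1. Cholesterol extraction, however, tends to leave d near 1 and r near 0.5, with flotillin also halved. The quotient is about 2 although no dynein was gained.

To recover d, determine n independently. Read optical density at 600 nm against a bead standard curve and load equal bead numbers. Now n = 1, and each band relative to its control gives retention directly. Published experience is mixed, so measure both fractions yourself across doses.

Neither fraction describes position or activity. Dynein can lose its clustering, and transport can fail, while d stays at 1. Therefore, score motility separately and trace dynein staining around each phagosome, where a constant mean with a reduced standard deviation suggests dispersal.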